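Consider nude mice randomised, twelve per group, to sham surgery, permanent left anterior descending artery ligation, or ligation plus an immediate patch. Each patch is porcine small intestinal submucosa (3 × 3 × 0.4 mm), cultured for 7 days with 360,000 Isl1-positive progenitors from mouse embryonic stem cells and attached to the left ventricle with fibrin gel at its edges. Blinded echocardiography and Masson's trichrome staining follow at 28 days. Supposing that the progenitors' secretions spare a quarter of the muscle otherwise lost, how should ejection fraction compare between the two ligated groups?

Let's write down what separates the ligated groups. Both get thoracotomy and an infarct, so those effects should cancel. Only one gets scaffold and fibrin along with the cells, so their effects won't.

Could the patch restrict or injure the wall enough to erase the benefit? We need a scale. If sham ejection fraction is roughly 65% and ligation lowers it to 35%, saving a quarter of the lost muscle might recover about seven points, assuming rough proportionality. The patch would have to cost that much. Its 0.4 mm thickness is appreciable beside a mouse ventricular wall, but its 9 mm² covers only roughly a tenth of the surface, mostly over muscle that already contracts poorly. It doesn't encircle the heart, and the fibrin at its edges is soft and degradable. Substantial restriction is unlikely, and modest support of the infarct could even help.

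We might also mistake patch collagen for scar, or patch thickness for preserved wall. That matters when tracing trichrome sections, but ejection fraction comes from the cavity outline. With long-axis or multiplane measurements that include the apex, an epicardial patch should introduce little error.

We should therefore expect higher ejection fraction in patched mice at 28 days, by roughly five to ten points, while remaining below sham, with a smaller scar. Variable infarct sizes could blur that difference with twelve per group. The comparison measures the whole patch's benefit, so isolating the cells' share would need a cell-free patch group.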